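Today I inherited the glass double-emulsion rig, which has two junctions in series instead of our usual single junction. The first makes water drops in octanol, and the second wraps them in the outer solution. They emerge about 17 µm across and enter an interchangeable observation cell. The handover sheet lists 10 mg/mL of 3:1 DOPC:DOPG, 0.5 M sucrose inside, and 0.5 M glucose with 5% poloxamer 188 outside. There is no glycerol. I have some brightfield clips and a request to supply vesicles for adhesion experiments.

However the shell gets assembled, the octanol still has to peel away from a bilayer. That is when 5% poloxamer can cause rupture without glycerol, perhaps because uneven interfacial tension pulls on the membrane. Having two junctions does not remove that risk. Still, I should not assume failure, since some labs get intact vesicles routinely while others get almost none, with no established explanation.

The clips cannot settle this. Vesicles are faint in brightfield, and I would see free oil either way. My first job is therefore a small batch with calcein in the cores and a red lipid label. If I count many red outlines with green interiors, the recipe stays.

If I get green haze, oil and few outlines, I will change the surfactant before touching anything else. I will try 1 mg/mL outside, which is 0.1% w/v, and 0.2 mg/mL inside.

I might then have intact vesicles that never lose their caps. That would be stalling, and my salt-free solutions leave me several options.

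My lipid is fairly dilute and weakly charged, so I would move to 25 mg/mL with DOPG and DOPC at 2:1. I would also fit a cell 14 µm deep, making the droplets about 1.2 times its depth. At a width of 1 mm, a total flow of 50 µL/h gives about 1 mm/s, and a 30 mm path allows 30 seconds. Dividing the distance needed for full conversion by that speed gives the separation time, which should be around ten seconds or less.

Any remaining caps get one minute at 2,000 × g. Spinning harder risks fragments.

I am borrowing these values from a single, different device, so I will repeat the fluorescence count at every change. Before handing anything over, I will test unilamellarity by checking that α-hemolysin releases calcein while untreated vesicles stay bright.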